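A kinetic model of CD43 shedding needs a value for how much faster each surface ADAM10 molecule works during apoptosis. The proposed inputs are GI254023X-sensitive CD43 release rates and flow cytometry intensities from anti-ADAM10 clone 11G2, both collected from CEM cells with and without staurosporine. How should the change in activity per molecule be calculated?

Staining counts accessible epitopes, and apoptosis in these cells nearly abolishes 11G2 binding while shedding rises. Since per-molecule change = release-rate ratio / surface-abundance ratio, any hidden enzyme would shrink an 11G2-based denominator and inflate the answer.

The denominator therefore needs independent measurement. On intact cells, try a knockout-validated antibody binding extracellularly outside the disintegrin domain, and divide background-corrected apoptotic signal by background-corrected live signal. If that ratio holds, use it as your working denominator. If it also falls, check abundance by surface biotinylation and immunoblotting before fitting the model.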